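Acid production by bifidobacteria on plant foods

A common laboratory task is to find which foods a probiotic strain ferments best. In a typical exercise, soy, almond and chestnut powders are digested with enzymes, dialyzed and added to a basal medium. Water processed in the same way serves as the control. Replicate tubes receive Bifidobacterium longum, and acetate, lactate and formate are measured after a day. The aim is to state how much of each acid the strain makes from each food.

The final concentration includes whatever acid was present at the start. Dialysis does not guarantee that this amount is small, because acids native to a food or released during digestion can persist through repeated water changes. The control receives none of them. Each food therefore needs its own measured starting point.

1. Withdraw a sample from every tube, including controls, as soon as it is inoculated. Centrifuge without delay and freeze the supernatant. This step matters most.
2. Sample again during incubation, for example at 5, 10 and 16 hours, and at the end. An acid that rises and falls is otherwise missed.
3. Compare the initial concentration of each acid in each food with that in the control.
4. Find each tube's change, ΔC = C(t) − C(0). The effect of the food is ΔC(food) − ΔC(control), which reflects production minus any consumption.
5. Assay the uninoculated digest. Multiply its concentration by its share of the culture volume and add what the medium and inoculum supply. The total should agree with the initial reading.
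6. Report initial concentrations, net effects and uncertainty across replicates. Good agreement among tubes does not rule out carryover, since they share a digest.

Suppose that acetate goes from 9 to 14 mM with one food and from 2 to 11 mM with another, while the control goes from 2 to 3 mM. Endpoint subtraction favors the first food, by 11 mM to 8 mM. The net effects are actually 4 and 8 mM, so the order reverses.

Comparing endpoints alone is acceptable once starting differences have been measured and found negligible relative to the effect sought. Evidence for carryover is limited and concerns concentrated food powder digests. Its cause is unsettled and no general correction factor exists, so steps 3 and 5 must establish its size in the preparation at hand.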